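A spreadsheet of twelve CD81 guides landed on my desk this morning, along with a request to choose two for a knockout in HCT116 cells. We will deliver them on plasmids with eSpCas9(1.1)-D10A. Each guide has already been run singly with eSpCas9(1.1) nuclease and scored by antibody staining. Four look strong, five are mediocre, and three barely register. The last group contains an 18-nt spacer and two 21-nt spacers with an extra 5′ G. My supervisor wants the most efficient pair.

Pairing two of the top four could throw away the best combination before it was ever tested. These scores belong to the nuclease, and a guide that barely registers there can perform well in a D10A pair. The nuclease needs both HNH and RuvC to cut, whereas our nickase uses only HNH, so poor RuvC cutting might be harmless. A strong partner might also compensate. The explanation is unsettled, but either way I cannot eliminate anything on these scores or on spacer length.

Here is my plan.

1. I will screen with eSpCas9(1.1)-D10A itself, since that is our final editor.
2. I will map all twelve guides and write down every opposite-strand, PAM-out pair separated by no more than about 100 bp. The 18-mer and both 21-mers stay, with several partners each where possible.
3. Every pair gets three independent transfections. I will add a non-targeting control and each guide alone with nickase, keeping total DNA the same. Lone nicks should produce little knockout, so those wells cannot rank guides.
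4. I will measure the transfected fraction around day 3 and the CD81-negative fraction around day 10, then calculate (negative fraction − background) / transfected fraction for each well.
5. I will rank pairs and treat differences within replicate scatter as ties. A guide leaves the list only when every pair containing it is clearly beaten.
6. I will repeat the front-runners and sequence amplicons covering both nicks, expecting mainly deletions. The best reproducible pair wins, with predicted off-targets settling ties.

I should check whether those extra Gs match the genome. Support for rescuing an extended guide rests on a fully matched spacer, so only my own pairs can show whether a mismatched G works. Nor can I assume that two inactive guides will help each other. If all pairs disappoint, I will compare ordinary or Sniper D10A before ordering new spacers.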